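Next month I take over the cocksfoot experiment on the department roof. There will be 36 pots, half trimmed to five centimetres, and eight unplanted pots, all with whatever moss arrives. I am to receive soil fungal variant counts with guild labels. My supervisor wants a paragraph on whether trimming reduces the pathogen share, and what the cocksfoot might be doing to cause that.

Before explaining any drop, I need to know whose drop it is. One taxon can carry the total, and its host might be moss. Its absence from unplanted pots wouldn't tell me, since they can differ in shade, dampness and moss cover.

So I'll identify the dominant responder, refit without it and set the two effect sizes side by side. I'll check the leading identifications and host records too. If the drop survives among plausible cocksfoot pathogens, I'll suggest mechanisms to test. If it fades, my paragraph credits mostly that taxon, and I'll look for infection if its host is uncertain.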